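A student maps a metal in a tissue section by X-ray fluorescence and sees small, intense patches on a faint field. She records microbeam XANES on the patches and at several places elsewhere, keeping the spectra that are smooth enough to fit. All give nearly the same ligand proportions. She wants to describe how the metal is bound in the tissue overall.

Such spectra arise only where the tiny illuminated volume contains enough metal to give a usable signal. Keeping smooth spectra therefore selects for enrichment, even outside the patches.

**1. Does the agreement establish uniform binding?**

No. She may have compared high loading with moderate loading. The faint field can contain most of the metal and have a different dominant ligand. More points chosen the same way would repeat the bias.

**2. Which comparison would answer her question?**

She should compare the patches with bulk XANES of matched tissue, using one calibration and one set of standards. If a mixture of her point spectra reproduces the bulk, generalizing is reasonable. A mismatch suggests missed metal or altered samples. Evidence separating these causes is thin, so she should use frozen or intact material.

**3. What can she report meanwhile?**

She can give speciation at the measured locations, labeling each as high, moderate or low on the thickness-adjusted intensity histogram. Unless they cover the concentrations holding most of the metal, overall speciation remains undetermined.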